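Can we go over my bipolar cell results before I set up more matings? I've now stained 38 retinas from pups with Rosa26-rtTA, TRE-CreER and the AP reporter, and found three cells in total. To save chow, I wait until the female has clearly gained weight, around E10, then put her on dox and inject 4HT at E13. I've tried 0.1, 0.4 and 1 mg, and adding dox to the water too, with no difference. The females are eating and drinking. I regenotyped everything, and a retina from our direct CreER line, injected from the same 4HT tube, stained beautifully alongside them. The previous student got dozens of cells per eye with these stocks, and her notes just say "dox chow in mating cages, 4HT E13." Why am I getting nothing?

The likeliest cause is that you start dox too late. "Dox chow in mating cages" means her embryos had it from conception, whereas yours get none until E10. TRE-CreER can lose inducibility if it stays idle beyond about E5, probably through epigenetic silencing. That would explain why extra dox and 4HT changed nothing, while your control clears the 4HT and the staining.

Check plugs and start chow at E3 (E2 to E4), since waiting for weight gain misses the window. Use a fresh bag at her concentration and continue until a day or two after the E13 injection. Start with 0.4 mg of 4HT, then titrate. The window may differ for bipolar cells, so keep one female on her schedule as a positive control. Dox from conception can allow recombination without 4HT, blurring your timing, so include a dox-only litter for each schedule. Plan several litters, as even a good sparse regimen can leave about a third of retinas blank.

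For a quick answer, collect a litter each from early and E10 starts at E13 and check the eyes for CreER by staining or qPCR. Expression only after early dox would confirm that timing is the problem. If even her schedule gives none, the TRE-CreER stock may have become heritably silenced, which genotyping won't reveal, so try other breeders or recover frozen stock. If CreER is present but labelling still fails, cross this colony's AP reporter to your direct CreER line to test it.

I wouldn't stain any more retinas from the E10 schedule in the meantime.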